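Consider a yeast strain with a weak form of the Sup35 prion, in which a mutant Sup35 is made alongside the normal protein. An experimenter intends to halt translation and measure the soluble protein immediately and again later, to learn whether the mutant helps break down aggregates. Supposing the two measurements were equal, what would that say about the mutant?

The usual approach treats an increase as disassembly and equality as no effect, which wrongly assumes that the pool would otherwise stay constant.

With no synthesis or protein loss,

soluble after = soluble before + released − captured.

Dividing by the starting amount gives

R = soluble after / soluble before = 1 + (released − captured) / soluble before.

Thus R = 1 means only that release and capture balance. Nothing requires them to balance in wild type. In Weak and Sc37 [PSI+], the wild-type R is below 1, probably because capture outpaces release, and G58D at 1:1 removes the decline. Other mutants and strains need their own comparison.

The reference must therefore be measured. Chase wild type carrying the same variant, confirm that total Sup35 holds, and calculate R(mutant) − R(wild type). A positive difference could reflect more release or less capture, so also chase the mutant with guanidine hydrochloride, trying 3 mM first, to inhibit the disaggregase Hsp104.

Read the equal measurements as indirect evidence of enhanced disassembly if the wild-type pool falls and guanidine lowers the mutant's R.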